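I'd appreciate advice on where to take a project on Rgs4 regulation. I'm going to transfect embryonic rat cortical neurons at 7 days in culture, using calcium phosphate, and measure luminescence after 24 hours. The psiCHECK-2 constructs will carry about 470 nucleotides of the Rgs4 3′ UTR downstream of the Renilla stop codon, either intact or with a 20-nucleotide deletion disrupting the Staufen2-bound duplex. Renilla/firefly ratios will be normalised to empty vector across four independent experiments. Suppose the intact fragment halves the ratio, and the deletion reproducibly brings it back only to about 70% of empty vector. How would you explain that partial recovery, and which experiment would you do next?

It helps to put the effects on one scale. The intact fragment represses twofold and the mutant about 1.4-fold, so the deletion removes a factor of 1.4 and leaves another of 1.4. If the effects multiply, the duplex accounts for about half the repression. You've removed only 4% of the fragment, leaving 450 nucleotides for microRNAs, other proteins or weaker Staufen2 contacts.

Could the reporter be saturating Staufen2? Transfection might give roughly hundreds to thousands of transcripts per cell, against perhaps tens to hundreds of native Rgs4 messages and, very roughly, tens of thousands of Staufen2 molecules shared among many targets. Some titration is possible in the brightest cells, but it would mainly weaken repression of the intact construct. It wouldn't readily create the mutant's remaining 30% deficit.

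Timing is similar. With reporter mRNA and protein half-lives of roughly several hours each, 24 hours may fall somewhat short of steady state. That would compress stability differences a little, but both constructs start together, so there is no earlier repression for the mutant to recover from.

The empty vector also has a shorter UTR, and adding 450 nucleotides of almost anything can shift output by tens of percent. That is comparable to your residual effect, so it deserves a length-matched neutral insert.

My reading is that the duplex contributes part of the repression, with the remainder most likely coming from elsewhere in the fragment. Next, I'd compare intact, deleted, empty and length-matched reporters with and without Staufen2 knockdown. Start lentiviral knockdown four or five days before transfection, since 24 hours of cotransfected shRNA would probably leave much of the protein. If intact and mutant converge near 70%, Staufen2 acts through the duplex and the remainder is independent of it, worth mapping if the neutral insert sits near 100%. If both rise towards 100%, Staufen2 also acts through contacts that survive your deletion.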